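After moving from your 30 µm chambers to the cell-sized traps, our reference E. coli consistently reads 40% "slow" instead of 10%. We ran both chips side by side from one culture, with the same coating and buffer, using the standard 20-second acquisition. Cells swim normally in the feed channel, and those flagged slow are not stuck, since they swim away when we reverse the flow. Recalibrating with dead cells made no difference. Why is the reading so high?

Most likely, confinement is making healthy swimmers score as slow. In cell-sized traps they can alternate between vigorous motion and long slow spells, possibly because walls hinder flagellar bundling. Twenty seconds can fall mostly within one spell, and dead cells only calibrate the noise floor.

1. Check for switching first. Record for several minutes and plot each trap's intensity standard deviation in sliding 5-second windows, relative to an empty trap's. If cells visit both levels, count only those that stay slow, say in over 90% of windows, and report time spent slow separately. That count is an upper bound while it keeps falling with longer recordings.
2. A cell pressed against a trap's end barely moves even with its flagella turning. Track persistently slow cells after release. If they swim normally, reset the threshold using live reference cells in these traps, or score wobble rather than displacement.
3. Flow may be pinning cells. Stop it and balance the reservoirs, then see whether the slow fraction falls.

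If released cells really are slower, the traps may preferentially retain weak swimmers. In that case, or if rescoring fails, use the 30 µm chambers for population fractions.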